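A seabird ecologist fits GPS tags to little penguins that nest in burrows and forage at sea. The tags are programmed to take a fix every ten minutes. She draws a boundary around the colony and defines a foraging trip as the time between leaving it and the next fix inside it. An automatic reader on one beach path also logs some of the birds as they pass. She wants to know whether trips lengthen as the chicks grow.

Question 1. Why might her durations mislead?

Tags lose reception underground. A visit without a colony fix merges two trips, and merely flagging the gap leaves them merged.

Question 2. How can she recover visits?

She calculates spare time = gap − (d1 + d2)/v from the colony distances before and after the gap and travel speed v. She splits inbound-then-outbound gaps that leave time for a visit, checking her thresholds against the reader's records.

Question 3. Where do the boundaries go?

Arrival falls d1/v after the gap starts, and departure falls d2/v before it ends.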